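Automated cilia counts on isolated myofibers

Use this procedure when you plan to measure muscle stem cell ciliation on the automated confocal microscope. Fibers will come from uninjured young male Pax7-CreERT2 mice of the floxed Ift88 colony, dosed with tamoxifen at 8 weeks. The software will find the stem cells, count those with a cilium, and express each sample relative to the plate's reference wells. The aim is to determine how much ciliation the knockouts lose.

1. Fill the reference wells only with fibers from tamoxifen-treated, Cre-positive Ift88 +/+ littermates. This choice matters most, because every result is divided by their value. Although Cre-positive flox/+ mice are commonly treated as normal, their stem cells are ciliated less often than wild type and more often than knockouts. Including them lowers the reference and understates the loss.

2. Breed from two flox/+ parents, with Cre in the cross. A flox/flox parent cannot give you +/+ pups.

3. Collect fibers from at least four treated, Cre-positive males each of +/+, flox/+ and flox/flox. Give each genotype a distinct plate label so that the software cannot merge them.

4. Stain for PAX7 to identify stem cells and detyrosinated tubulin to show cilia. Review the automated calls blind, so that expectations cannot sway borderline cases.

5. Calculate one ciliated percentage per mouse, since wells from one animal are not independent.

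6. Confirm deletion by clear cilia loss in flox/flox relative to +/+. Report that difference as the knockout effect, and list flox/+ separately as partial loss.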